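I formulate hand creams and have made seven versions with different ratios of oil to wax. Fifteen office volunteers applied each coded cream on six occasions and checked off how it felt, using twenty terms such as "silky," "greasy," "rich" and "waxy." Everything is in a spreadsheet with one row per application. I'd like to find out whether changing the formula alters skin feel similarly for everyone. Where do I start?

Start by mapping how far apart the creams are for each volunteer. Untrained users have their own habits of description, so added wax might turn "silky" into "rich" for one and "greasy" into "waxy" for another. A term-by-term correlation treats this as disagreement. Correcting for how often each term is used leaves that mismatch intact, whereas a distance registers the change whichever terms express it.

1. Reduce each volunteer's rows to a table of proportions, with seven creams and twenty terms.
2. For each pair of creams, sum the squared differences across terms and take the square root. You will get 21 distances per volunteer, without comparing any cream with itself.
3. Correlate those distances between every two volunteers and average the correlations.
4. Repeat many times with each volunteer's cream labels shuffled to see what chance produces.

Six applications give fairly noisy proportions, so check whether each person's distances hold up between halves of their data before interpreting a low result. If the creams split into runny and stiff groups, look within those as well. Strong agreement would show that volunteers find the same formulas relatively alike, although their actual sensations could still differ.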